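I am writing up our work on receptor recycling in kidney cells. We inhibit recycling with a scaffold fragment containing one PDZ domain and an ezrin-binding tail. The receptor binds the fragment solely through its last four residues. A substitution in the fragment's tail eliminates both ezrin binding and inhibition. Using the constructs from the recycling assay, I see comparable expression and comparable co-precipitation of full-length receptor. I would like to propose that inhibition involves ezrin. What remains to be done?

You can proceed with the controls you have. The thing to ask of such an experiment is whether the receptor could stay on the beads despite losing a contact with the fragment. That happens when a partner has two attachment sites and the surviving one sustains the signal. Each site then has to be examined with the other removed.

Here, the receptor attaches only through its last four residues. If the substitution had destroyed that interaction, nothing else would have retained the receptor. The full-length protein is therefore the appropriate binding control, and a panel of receptor truncations would have no concealed loss to reveal.

Finish in the ordinary way. Confirm the result in independent transfections, include a control without bait, and normalize recovered receptor to recovered fragment. Show ezrin binding and recycling alongside it.

Then write that the substitution disrupts ezrin binding and relieves inhibition while preserving receptor association, supporting ezrin's involvement. Avoid saying that receptor affinity is unchanged, since co-precipitation does not measure it.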